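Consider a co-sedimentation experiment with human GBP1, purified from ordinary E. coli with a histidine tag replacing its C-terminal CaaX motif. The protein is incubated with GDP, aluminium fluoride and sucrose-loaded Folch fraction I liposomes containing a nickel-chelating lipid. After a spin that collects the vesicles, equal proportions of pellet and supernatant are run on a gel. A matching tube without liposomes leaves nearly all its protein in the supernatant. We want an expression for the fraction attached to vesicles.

Begin by listing what can carry protein into the pellet, because the whole calculation follows from that list. Farnesylated GBP1 has two major routes, which are binding vesicles and burying its farnesyl groups in free discs and stacks. The latter dominates with Folch, even with added PS or PI(4,5)P2, whereas brain polar extract or Folch with 25% cholesterol supports binding. For that protein, a pellet is ambiguous.

This construct has no CaaX motif and therefore no farnesyl group to drive those polymers. Vesicles are its only substantial route to the pellet, so the standard calculation applies.

First, subtract the gel background and call the pellet and supernatant intensities P and S. Within the stain's linear range, each is proportional to the amount of protein. Equal proportions were loaded, so the constant cancels and the pelleted fraction is f = P/(P + S).

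Second, calculate the same ratio for the tube without liposomes and call it f0. This represents the small share of unbound protein carried over in residual liquid or on the tube wall.

Third, let b be the fraction attached to vesicles. All of it pellets, together with a share f0 of the remainder, giving f = b + f0(1 − b).

Fourth, rearrange to obtain b = (f − f0)/(1 − f0). As expected, b is zero when the liposomes make no difference and approaches f when carryover is negligible.

Finally, calculate b for each independent preparation and report its mean and spread. The value describes attachment of the tagged protein to nickel-bearing vesicles.

The lipid preferences of farnesylated GBP1 vary among laboratories' reports, so check them with an independent binding assay if you later use that form. For the present construct, the gel supplies everything needed.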